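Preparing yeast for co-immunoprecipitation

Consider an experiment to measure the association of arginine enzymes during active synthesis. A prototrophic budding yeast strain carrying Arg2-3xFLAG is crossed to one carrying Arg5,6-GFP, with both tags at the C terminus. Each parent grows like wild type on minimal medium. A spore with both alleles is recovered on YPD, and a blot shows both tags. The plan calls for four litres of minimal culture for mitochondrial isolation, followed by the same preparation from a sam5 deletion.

Assume that this spore requires arginine until shown otherwise. C-terminal tags on Arg2 and Arg5,6 are tolerated separately, but together they can leave a minimal culture with almost no growth. YPD supplies arginine and conceals the defect.

The known contacts give false comfort. Arg5,6 is cleaved into a kinase and a reductase, so the GFP should end up on the reductase, while Arg2 binds the kinase. The pair can fail nonetheless, perhaps because a larger assembly tolerates only one disturbance. The combination itself must be tested.

1. Collect untagged, both single-tagged and double-tagged strains in each background. Loss of SAM5 can relieve this pair's defect while making tagged Arg7 with tagged Arg5,6 fail, so one genotype cannot vouch for another.
2. Wash the cells, adjust them to about OD 0.5, and spot tenfold dilutions on YPD, minimal medium, and minimal medium with 1 mM arginine.
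3. Look for failure of the double alone on minimal medium. Rescue by arginine places the defect in that pathway. If only a full amino acid mixture rescues it, omit each amino acid in turn, then confirm that the required ones suffice together.
4. In a small liquid minimal culture, calculate doublings as log2(final OD / starting OD). Reserves may support one or two, so redilute into fresh medium and check that growth continues.
5. Confirm the outcome in independent isolates, or check that the defect segregates with both tags.

If the pair fails, move or change a tag and retest, or perform separate pull-downs from the single-tagged strains. Adding arginine would provide cells, but the defect would remain, and arginine represses and inhibits the synthesis being studied.

The evidence for this incompatibility is limited to plate growth in one prototrophic background, and the mechanism is inferred. Other tags or linkers may work, which these tests will reveal.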